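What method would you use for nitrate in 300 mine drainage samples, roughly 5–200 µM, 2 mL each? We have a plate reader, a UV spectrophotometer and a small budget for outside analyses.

I'd use vanadium(III) reduction with Griess reagents on the plate reader, since iron interferes with direct UV.

- Remove iron and most copper by bringing 1 mL to about pH 8 with NaOH, shaking with air and centrifuging. Record the dilution and treat standards and blanks alike. Copper above roughly 2 µM lowers readings, probably because vanadium reduces it to Cu(I), which destroys the dye's diazonium precursor.
- Dissolve 400 mg vanadium(III) chloride in 50 mL of 1 M HCl. Mix five parts with one each of 2% sulfanilamide in 1 M HCl and 0.2% NED.
- Combine 30 µL sample, 120 µL water and 100 µL reagent. Seal overnight and read at 540 nm against 0–200 µM standards.

This includes nitrite, which you can measure by omitting vanadium. Spike your worst waters first, including those richest in copper, aiming for 90–110% recovery, and spend the budget checking 15 samples by ion chromatography. If recovery is poor, dilute further or use standard additions.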